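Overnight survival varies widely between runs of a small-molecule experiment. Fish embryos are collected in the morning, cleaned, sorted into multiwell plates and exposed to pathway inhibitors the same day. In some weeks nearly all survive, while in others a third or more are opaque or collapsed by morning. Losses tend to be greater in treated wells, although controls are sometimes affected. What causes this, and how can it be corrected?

The likeliest cause is variable egg quality, with the inhibitor finishing off marginal embryos. I would check these in order.

1. Unfertilized or damaged eggs die and foul the well. Clean gently, select normally cleaving embryos, recheck before dosing and split each clutch across treatments.
2. Dosing may vary, and younger embryos are often more sensitive. Dose by stage, premix from single-use aliquots and match DMSO throughout, ideally at 0.1% and at most 0.5%. If you are giving medaka SB-505124, wait for the blastula stage, since earlier dosing can make them disintegrate.
3. Wells may be crowded or overheating. Allow about five embryos per mL of fresh medium and log the temperature.

Next run, include uncleaned, cleaned and vehicle controls from each clutch. Deaths throughout implicate eggs or incubation, while deaths starting with cleaning or vehicle identify that step. If only drug wells suffer, halve the dose, start later or shorten exposure.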